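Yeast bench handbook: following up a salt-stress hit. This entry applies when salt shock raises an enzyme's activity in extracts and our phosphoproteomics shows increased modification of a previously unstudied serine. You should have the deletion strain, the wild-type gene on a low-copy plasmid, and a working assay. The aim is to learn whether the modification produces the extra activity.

1. Build alanine and glutamine versions together. Both prevent phosphorylation, but the customary alanine can kill activity, which looks like blocked activation.
2. Assay unstressed deletion cells carrying mutant (M), wild type (W), or empty plasmid (V). At matched expression, calculate (M − V)/(W − V), which removes background.
3. Before examining salt responses, keep a version scoring near one within replicate scatter. Measurement decides because side-chain resemblance is unreliable, and the evidence favoring glutamine comes only from phospholipase D1 Ser-505.
4. If neither qualifies, draw no conclusion about activation. Both could be damaged, or resting activity could require phosphorylation.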